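To ask whether two proteins share a membrane, microscopists correlate their brightness along it. In super-resolution images, a scarce protein gives noisy dots, which probably weakens the correlation. Simply making more of it could then look like closer association.

To find excitatory connections, neuroscientists score how well one neuron's firing predicts another's activity. Predicting silence also earns points, so unconnected pairs can rank highly. Both scores have a second way of going up.

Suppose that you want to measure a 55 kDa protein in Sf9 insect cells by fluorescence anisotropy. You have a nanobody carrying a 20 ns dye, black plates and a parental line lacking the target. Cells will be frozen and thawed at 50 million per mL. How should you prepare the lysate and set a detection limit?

Anisotropy is also an indirect score, rising with anything that slows the probe's tumbling, so samples rich in an incidental brake will seem rich in target.

| Score | Intended meaning | Second contributor |
|---|---|---|
| Correlation | Shared location | Abundance |
| Prediction | Excitation | Opposed firing |
| Anisotropy | Target binding | Released nucleic acids |

Expect raised blanks and a narrower range, probably through viscosity. In insect cells, this needs checking.

Soluble DNA and RNA remain even in clear supernatant, so digest them before blaming optics or setting a limit. Lyse with 5 mM MgCl2 and no EDTA, try a Benzonase-type nuclease for 90 minutes at 37 °C, and spin at 20,000 × g for 20 minutes. If they are responsible, parental lysate should read lower than a matched aliquot incubated without enzyme. Calculate the limit from digested blanks.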